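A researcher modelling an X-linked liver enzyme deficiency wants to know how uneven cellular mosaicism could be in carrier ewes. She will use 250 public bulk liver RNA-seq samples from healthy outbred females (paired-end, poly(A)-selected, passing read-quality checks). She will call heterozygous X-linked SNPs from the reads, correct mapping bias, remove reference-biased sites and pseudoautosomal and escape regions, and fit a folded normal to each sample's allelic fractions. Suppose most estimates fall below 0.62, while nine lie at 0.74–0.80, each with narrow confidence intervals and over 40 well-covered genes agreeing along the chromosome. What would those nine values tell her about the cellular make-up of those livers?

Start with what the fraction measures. It is the share of reads carrying the commoner allele at sites that look heterozygous. That becomes a share of cells only if X-inactivation is what unbalances the reads. Local regulatory variants would hardly shift 40 genes alike, and mapping bias has been handled, but could something be shifting the whole library?

These are public samples with genotypes inferred from RNA, and read-quality checks do not show that each came from one ewe. If two animals contribute equally, a site heterozygous in one and homozygous in the other reads 0.75 with no skew at all. Such sites occur along the entire chromosome, so pooling, contamination or chimerism could give broad agreement and narrow intervals. Real skew is also possible, and her X estimates do not separate the two. Autosomes would, since X-inactivation leaves them balanced while a sample-wide effect moves them too.

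For now, the nine values show only X-linked allelic imbalance, and using them as cell fractions risks overstating mosaicism in carriers. She should run the identical pipeline on two autosomes of similar size to the X in every sample, excluding any sample in which either stands clearly above the balanced baseline. Only for those that pass can she infer that roughly 74–80 percent of sampled cells share an active X.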